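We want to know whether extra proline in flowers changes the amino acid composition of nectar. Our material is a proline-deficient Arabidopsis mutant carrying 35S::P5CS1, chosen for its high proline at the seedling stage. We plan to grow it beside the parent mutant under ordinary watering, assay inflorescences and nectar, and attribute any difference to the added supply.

Start from what produces the reading. As rough bookkeeping, floral proline is P = N + T, where N comes from native synthesis and T from the transgene. Subtracting the parent mutant estimates T. However, 35S-driven P5CS can apparently fall silent around flowering. Then T approaches zero, and the nectars could match even if proline matters. Rejecting silenced lines may eliminate them all.

You therefore need to restore the contrast. Mild salt can bring floral proline back, so water with 100 mM NaCl (5.84 g per liter) twice weekly from the onset of flowering through the last collection.

Salt also induces native P5CS1 and can change N. The subtraction must therefore become:

T ≈ P(salted transgenic) − P(salted mutant).

Grow both genotypes and wild type with and without salt, and assay at least three inflorescence samples per group. Interpret nectar differences only if T is clearly positive and salted transgenics approach unstressed wild type.

The evidence comes from one group's pollen work and the mechanism is unknown, so this check is essential. Omit salt if floral expression and proline stay high unaided.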